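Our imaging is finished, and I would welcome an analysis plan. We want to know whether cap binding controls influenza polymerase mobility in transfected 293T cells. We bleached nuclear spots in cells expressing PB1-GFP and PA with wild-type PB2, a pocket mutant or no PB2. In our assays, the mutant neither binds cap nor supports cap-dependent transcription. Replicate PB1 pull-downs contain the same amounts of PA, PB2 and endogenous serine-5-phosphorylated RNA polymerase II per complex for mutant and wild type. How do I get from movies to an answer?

You can compare mutant and wild type directly and read the result in the usual way.

Such comparisons go wrong when a substitution also weakens binding to a slow host partner. PB2 F363A forms normal trimers but loses most RNA polymerase II association and moves about four times faster. Your pull-downs show that this association is intact. Normal mobility can also mislead when a mutant remains active, as F404A does in some labs, but your own assays settle that point. Proceed as follows.

1. Confirm that acquisition matched across groups. A suitable design uses a spot of about 1.4 µm², frames every 0.4 seconds for roughly 30 seconds, and about 30 cells over three transfections.

2. Measure the bleached spot, an unbleached reference region and the background in every frame. Calculate (spot − background)/(reference − background), then divide by its prebleach mean.

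3. Find each cell's half-recovery time, t½, at which the signal is midway between its first postbleach value and its plateau.

4. Estimate the apparent diffusion coefficient as 0.22w²/t½, where w is the radius of a uniform circular spot.

5. Plot the individual cells. The sample without PB2 is your fast reference and should move several times faster than the wild-type trimer. Unusually fast cells in a trimer group may lack a subunit.

6. Compare mutant with wild type within each transfection, and report the difference with its uncertainty.

If the mutant moves normally, cap binding is probably not a major determinant of mobility. If it is consistently faster, that supports a role for cap binding in slowing the complex. State the conclusion for this strain and cell type, and remember that the curves average all tagged polymerase, so they can miss a change in a small active fraction.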